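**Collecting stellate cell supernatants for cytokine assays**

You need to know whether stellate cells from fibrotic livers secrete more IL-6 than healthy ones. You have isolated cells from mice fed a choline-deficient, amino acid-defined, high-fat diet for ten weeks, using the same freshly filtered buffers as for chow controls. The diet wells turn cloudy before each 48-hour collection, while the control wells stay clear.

**Likely cause:** Gut bacteria probably arrived inside the liver, so refiltering will not help. Bacteria can themselves stimulate IL-6 secretion.

**Remedy:** Discard these supernatants. Repeat both groups with 200 U/mL penicillin, 200 µg/mL streptomycin and 70 µg/mL gentamicin in all buffers after the EGTA perfusion, and retain antibiotics during culture. Inspect daily beside a buffer-only well, because sterility is not assured, and remember that bacterial products may persist.

**Before comparing secretion:** Sort the fragile, green-autofluorescent, droplet-rich cells separately. They appear to be stellate cells despite the fibrosis, but exclude macrophages by staining for desmin, CD45 and F4/80.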